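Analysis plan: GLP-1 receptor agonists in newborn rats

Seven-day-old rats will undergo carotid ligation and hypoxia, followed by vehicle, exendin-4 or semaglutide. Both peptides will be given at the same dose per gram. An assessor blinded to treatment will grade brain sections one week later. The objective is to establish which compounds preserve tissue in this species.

Equal doses may be unequally tolerated. In injured mouse pups, semaglutide can cause lasting hypoglycaemia and deaths, probably concealing protection. Because rats may differ, we will measure glucose in injured animals before dosing and after 30 minutes, 2 hours and 24 hours. Deaths and survivor scores will be reported separately. If glucose falls, no drug will be declared ineffective until vehicle, original and reduced doses have been tested with and without oral glucose, starting at 2 mg/g and verifying correction. Otherwise, we will review exposure, timing and power.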